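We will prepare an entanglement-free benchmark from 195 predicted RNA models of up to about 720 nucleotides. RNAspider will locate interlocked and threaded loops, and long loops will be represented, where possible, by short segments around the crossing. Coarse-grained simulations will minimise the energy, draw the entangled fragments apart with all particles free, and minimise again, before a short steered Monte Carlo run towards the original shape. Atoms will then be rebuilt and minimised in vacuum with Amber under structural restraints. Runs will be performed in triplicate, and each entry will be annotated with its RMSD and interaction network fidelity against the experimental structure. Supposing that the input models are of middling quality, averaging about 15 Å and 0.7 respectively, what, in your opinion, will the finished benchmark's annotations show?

An entanglement is usually a local fault, in which one strand passes on the wrong side of another. Undoing it requires moving the nucleotides near the crossing, and representing long loops by short segments concentrates the force there. Although all particles are free, the rest of the molecule has little reason to travel far. The steered run then draws the model back towards its starting shape, and the restrained minimisation repairs bond geometry and clashes without allowing refolding, even in vacuum.

Could the pulling and rebuilding nevertheless cost much accuracy? As a rough illustration, suppose that a tenth of the nucleotides end up 10 Å from where they began. That is about 3 Å RMSD from the input model. If these shifts are unrelated to the existing errors, the two add in quadrature, taking a 15 Å model to only about 15.3 Å. A substantial loss would require whole helices or domains to move and stay displaced, which the steering opposes. Interaction network fidelity is more sensitive to local changes, since small base movements can alter whether a pair or stack is counted. However, most correctly predicted interactions lie in ordinary helices, which should survive, so losing or gaining some marginal contacts should shift the score by roughly a few hundredths.

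I therefore expect the annotations to show much the same accuracy as the inputs, averaging about 15 Å RMSD and close to 0.7 in fidelity. Individual entries will move slightly in either direction, with the largest changes, and the most variation among triplicates, in small or deeply threaded models. There is no reason to expect a systematic improvement, because the procedure steers towards the prediction and never uses the experimental structure. The successfully disentangled entries will remain models of middling quality, with their crossings removed and their folds largely preserved.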